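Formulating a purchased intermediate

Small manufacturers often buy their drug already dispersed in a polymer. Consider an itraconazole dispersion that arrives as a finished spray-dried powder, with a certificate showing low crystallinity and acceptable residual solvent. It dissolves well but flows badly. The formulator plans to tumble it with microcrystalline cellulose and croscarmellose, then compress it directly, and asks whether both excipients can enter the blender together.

They can. Special care over sequence is warranted when dissolved drug dries onto microcrystalline cellulose, which may hasten or delay release despite promising solubility and crystallinity. Reports conflict, so such processes call for checking cellulose added after drying against cellulose added beforehand and a plain dry blend.

Here, however, the supplier completed the drying, and direct compression introduces no liquid. The cellulose never meets a drug solution. The formulator should therefore blend as planned, adjust the cellulose for flow, and perform routine uniformity and dissolution tests on the tablets.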